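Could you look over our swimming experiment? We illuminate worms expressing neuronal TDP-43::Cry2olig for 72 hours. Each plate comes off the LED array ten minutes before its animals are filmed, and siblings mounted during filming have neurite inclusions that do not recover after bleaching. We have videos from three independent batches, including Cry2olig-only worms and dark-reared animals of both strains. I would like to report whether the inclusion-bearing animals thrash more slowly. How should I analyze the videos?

You can use the ordinary comparison of strain and light treatment.

The first thing I check in these experiments is the delay before testing. TDP-43::Cry2olig inclusions can show no bleaching recovery after six hours of darkness and still disperse at about twelve, with the signal eventually becoming mostly nuclear. Worms left in a drawer overnight may therefore be recovering when they are filmed. Yours wait ten minutes, and their siblings have inclusions at that moment, so you need no lifetime measurement to interpret these videos.

1. Code the filenames so that the scorer knows neither strain nor treatment.

2. Define a thrash once, and count over the same interval in every video, after the same settling time. Apply identical exclusion rules to all groups, such as dropping animals injured during transfer.

3. Convert the counts to thrashes per minute and average them by plate. Plot the plate means by batch, since worms sharing a plate also share their light exposure and handling.

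4. Subtract the dark-reared mean from the illuminated mean for the fusion strain. This is the proper baseline because the fusion damages neurons and slows animals even without light.

5. Make the same subtraction for Cry2olig-only worms, whose movement may also suffer mildly under illumination.

6. Subtract the second difference from the first. To obtain a confidence interval, fit the plate means with strain, light and their interaction, including batch as a block. A negative interaction means that light slows the fusion strain more than the control.

7. Report the ten-minute interval and show the sibling images. Laboratories have had mixed results on persistence, so check the images you already have for each batch.

If the estimate is clearly negative, you can say that animals carrying induced inclusions swim more slowly than the controls would predict.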